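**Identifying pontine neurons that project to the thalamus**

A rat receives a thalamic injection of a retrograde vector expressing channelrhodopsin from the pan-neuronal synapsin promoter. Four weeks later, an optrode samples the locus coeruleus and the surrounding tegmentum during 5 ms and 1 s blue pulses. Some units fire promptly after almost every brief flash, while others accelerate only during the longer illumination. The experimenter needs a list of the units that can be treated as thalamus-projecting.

A directly illuminated neuron's spike latency depends largely on its photocurrent, so a weakly expressing cell can fire late. When opsin is restricted to noradrenergic locus coeruleus cells, this justifies accepting units excited only by long pulses, because those cells appear to inhibit their neighbours. Findings differ between laboratories, so even that exception needs checking locally.

This vector, however, uses the synapsin promoter. Glutamatergic neurons and their axons can carry the opsin too, and a late response could come from an unlabelled cell driven through a synapse. Conventional timing criteria therefore apply.

Measure first-spike latency, jitter and spike probability across the 5 ms flashes. Accept units that respond promptly and reliably with little jitter, using limits fixed in advance, and confirm that evoked waveforms match spontaneous ones. Leave units that respond only to prolonged light off the list, although some may be weakly expressing projection cells. Where an individual identity matters, stimulate the thalamus and test for spike collision. With this promoter, a direct light response does not establish that a unit is noradrenergic.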